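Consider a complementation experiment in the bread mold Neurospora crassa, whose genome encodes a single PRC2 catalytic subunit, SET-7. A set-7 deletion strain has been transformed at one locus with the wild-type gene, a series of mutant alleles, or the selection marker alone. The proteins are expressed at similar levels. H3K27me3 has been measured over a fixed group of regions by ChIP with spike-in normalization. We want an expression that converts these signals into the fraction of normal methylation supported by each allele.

Use the marker-only strain as zero and the wild-type transformant as 100%. To see why, write each signal as a sum. Let b be assay background, k the contribution of wild-type enzyme, and a the allele's fractional activity. Let c be any methylation present only in unrescued cells. Then:

S_allele = b + ak

S_WT = b + k

S_marker = b + c

The usual normalization gives:

(S_allele − S_marker)/(S_WT − S_marker) = (ak − c)/(k − c).

When c lies between zero and k, this understates every impaired allele. That can happen in mammalian EZH2 knockouts, where EZH1 may rise and then fall upon rescue, regardless of the rescuing protein's activity. In that setting, one measures b with a catalytically dead rescue.

Neurospora has no second catalytic subunit to supply such methylation, so c = 0 and the ratio reduces to a. Multiply it by 100 within each independent replicate, then average the replicates. The marker-only strain already measures the background that the calculation requires.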